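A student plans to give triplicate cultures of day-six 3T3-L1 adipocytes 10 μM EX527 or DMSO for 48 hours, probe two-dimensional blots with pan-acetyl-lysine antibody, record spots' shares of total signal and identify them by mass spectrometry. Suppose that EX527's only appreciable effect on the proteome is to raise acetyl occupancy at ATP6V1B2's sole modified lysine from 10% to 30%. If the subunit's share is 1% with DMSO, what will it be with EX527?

Let's give the DMSO blot 100 units of signal, with one from ATP6V1B2 and 99 from everything else. The antibody sees acetylated molecules, so tripling occupancy turns that one unit into three.

Could EX527 also change how much subunit we have? That would alter the signal, but we have stipulated that occupancy is its only appreciable effect, and DMSO is present in both arms.

Next we add urea, which can carbamylate lysines and create cross-reactive signal. That background would need to be a sizeable part of the spot to blunt the rise, which is unlikely with fresh, unheated buffer.

Then we focus the proteins. Acetylation removes a positive charge, so might our signal move elsewhere? With only one modified lysine, the newly acetylated molecules simply join those already at the more acidic position. The unacetylated spot shrinks, but the antibody never saw it. We are therefore transferring and probing the same species in both arms, with the same efficiency.

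With detection in its linear range, we have three units out of a new total of 102, so the subunit's share will be about 2.9%. Every other spot's share falls by about 2% of its previous value, purely through normalisation.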